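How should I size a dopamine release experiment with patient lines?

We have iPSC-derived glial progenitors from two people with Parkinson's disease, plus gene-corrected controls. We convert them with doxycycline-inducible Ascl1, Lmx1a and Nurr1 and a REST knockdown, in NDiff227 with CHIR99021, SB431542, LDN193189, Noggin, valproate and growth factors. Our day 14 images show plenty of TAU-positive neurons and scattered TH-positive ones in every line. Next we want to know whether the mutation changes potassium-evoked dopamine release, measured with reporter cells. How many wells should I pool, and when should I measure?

Best answer: Change the medium before deciding how many wells to pool. Your signal depends on having dopaminergic neurons, and glial progenitors make few of them in that recipe. B27/Neurobasal without the five additives can give roughly ten times the TH efficiency. Pooling your current wells would mostly collect more TH-negative cells. The TAU images cannot warn you, because general neuronal yield looks similar in good and poor media.

1. The day after transduction, add 2 µg/mL doxycycline in glial medium, and keep it in every feed.
2. On day 3, switch to Neurobasal with B27. The base matters, since NDiff227 is a poor choice for these cells even with fewer additives.
3. Include 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. These amounts are customary and may not be optimal.
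4. Leave out CHIR99021, SB431542, LDN193189, Noggin and valproate. CHIR99021 helps fibroblasts, but even an early pulse lowers TH efficiency in glial progenitors.
5. The evidence comes from one laboratory and few replicates, so check each line. Cross base media with full cocktail, cocktail lacking CHIR99021 and no cocktail, using independent batches.
6. On day 14, count TH-positive cells per well and as a fraction of TAU-positive neurons, and confirm identity with DDC.
7. Stain for Ki67 and GFAP, because more unconverted glia keep dividing in the simpler medium.
8. Pilot the release assay around day 21, and use its signal and batch variation to size the main experiment.

Report release alongside TH counts from matching wells. Otherwise, a line that merely converts poorly could appear to have a release defect. Also, describe your findings as applying to immature neurons, since cells that release dopamine may still lack pacemaker firing at five weeks.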